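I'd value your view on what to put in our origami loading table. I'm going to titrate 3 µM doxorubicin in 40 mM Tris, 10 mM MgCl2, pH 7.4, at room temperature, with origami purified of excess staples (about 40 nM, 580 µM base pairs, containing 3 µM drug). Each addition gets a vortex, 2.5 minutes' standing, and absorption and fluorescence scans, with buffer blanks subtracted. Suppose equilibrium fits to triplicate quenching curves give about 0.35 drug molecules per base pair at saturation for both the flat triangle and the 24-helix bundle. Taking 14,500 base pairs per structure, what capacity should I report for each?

A doxorubicin molecule in your cuvette meets DNA almost immediately after vortexing and intercalates within about a second. Reaching the bundle's inner helices means crossing only nanometres of water-filled lattice, even with repeated binding along the way. For 2.5 minutes to be inadequate, a substantial share of sites would have to be far less accessible than that. This seems unlikely, particularly as the bundle matches the open triangle, and 0.35 is near ordinary duplex saturation.

While waiting, the drug could also aggregate with magnesium and mimic binding, but that mainly matters at much higher concentration or pH. At 3 µM and pH 7.4 it should be minor, and including drug in your titrant prevents dilution from mimicking quenching.

Do check the size, since one standard M13 scaffold gives about 7,250 base pairs, or 14,500 nucleotides. Confusing these could introduce a twofold error, depending on how you determined concentration.

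With 14,500 base pairs as stated, report about 5,100 doxorubicin molecules per structure for both designs (0.35 × 14,500), with your fit uncertainty. Label this as saturation capacity in this buffer, with no detectable difference between shapes.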